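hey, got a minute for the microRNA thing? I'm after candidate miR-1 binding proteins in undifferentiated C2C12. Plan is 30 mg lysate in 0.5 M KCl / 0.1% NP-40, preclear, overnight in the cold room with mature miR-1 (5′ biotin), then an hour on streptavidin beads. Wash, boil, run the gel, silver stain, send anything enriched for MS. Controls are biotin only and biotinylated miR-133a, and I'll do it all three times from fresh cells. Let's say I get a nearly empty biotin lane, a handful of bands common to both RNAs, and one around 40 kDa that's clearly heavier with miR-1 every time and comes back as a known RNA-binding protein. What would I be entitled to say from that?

On its face, you'd have a candidate miR-1 binding protein with a preference for miR-1 over miR-133a. The nearly empty biotin lane says it isn't just sticking to the beads or tag, and the shared bands suggest that both baits worked and were recovered comparably. Seeing the same difference from three fresh lysates, in 0.5 M KCl, makes it a good lead.

The thing I'd wonder about is the biotin. On an RNA of only about 22 nucleotides, it could get in the way of proteins that need the 5′ end, Argonaute being the obvious one. But that would make you miss binders, so it would matter if you were claiming a complete list or saying that some protein doesn't bind. Your 40 kDa protein came down with the tag in place, and miR-133a carries biotin too, so obstruction is a poor explanation for the enrichment. You're also binding in solution before adding the beads, which keeps the bulky streptavidin out of the way while complexes form.

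So the straightforward reading holds. You could write, "We identified protein X as a candidate miR-1 binding protein, reproducibly enriched from undifferentiated C2C12 lysate by biotinylated miR-1 relative to miR-133a and biotin alone." Whether the contact is direct and whether it happens in cells are the follow-up questions, and this result would be a good reason to pursue them.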